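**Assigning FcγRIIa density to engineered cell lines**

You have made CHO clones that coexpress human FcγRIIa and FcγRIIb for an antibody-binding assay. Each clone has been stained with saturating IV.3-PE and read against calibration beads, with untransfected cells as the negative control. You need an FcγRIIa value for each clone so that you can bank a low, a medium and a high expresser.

**Likely problem:** Saturating IV.3 also labels FcγRIIb, so clones rich in that receptor can rank too high. Untransfected controls miss this, and weaker staining undercounts FcγRIIa.

**Remedy:** Chill the cells and add unlabeled aglycosylated 2B6 (10 µg/mL, about 15 minutes) to every FcγRIIa tube. Add IV.3 without washing. A validated Fc block is compatible but insufficient alone.

**Check:** Reports of this cross-reaction are inconsistent, so test it yourself. The 2B6 should bring cells expressing only FcγRIIb near background and leave those expressing only FcγRIIa unchanged. Raise its concentration if FcγRIIb staining persists.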